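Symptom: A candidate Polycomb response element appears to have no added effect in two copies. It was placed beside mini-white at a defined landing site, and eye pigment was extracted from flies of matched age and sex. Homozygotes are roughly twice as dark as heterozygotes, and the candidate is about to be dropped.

Action: Keep it until you have measured the fragment-free reporter at that site in both zygosities. At some sites, mini-white alone gains much more than twofold in homozygotes, so a doubling can hide substantial silencing. Divide the candidate's heterozygote/homozygote pigment ratio by the same ratio for the fragment-free line, carrying through the errors of all four readings. A result clearly above 1 indicates pairing-sensitive silencing, while one near 1 indicates little or none at this site. If that control is unavailable, record the question as unresolved.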